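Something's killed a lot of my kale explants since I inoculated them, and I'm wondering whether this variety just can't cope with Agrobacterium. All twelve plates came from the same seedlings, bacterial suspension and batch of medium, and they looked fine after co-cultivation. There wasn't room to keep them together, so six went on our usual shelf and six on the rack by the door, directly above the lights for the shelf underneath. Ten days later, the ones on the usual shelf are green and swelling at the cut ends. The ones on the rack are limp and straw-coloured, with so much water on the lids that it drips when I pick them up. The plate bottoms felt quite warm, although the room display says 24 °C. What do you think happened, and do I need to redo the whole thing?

They almost certainly overheated on the rack. The lights underneath warmed the plate bottoms, driving water out of the agar and onto the cooler lids. Your other six plates had the same Agrobacterium and are doing well, so the variety is coping, and you don't need to redo everything.

To confirm it, leave a thermometer probe in a spare agar plate on each shelf for a full day, or at least several hours with the lights on. The room display only reports the air at its sensor. You want about 22–25 °C, and I'd expect the rack to be well above that. Look at the damaged explants for creamy slime too, since warm, wet plates can also encourage bacterial overgrowth.

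Keep the healthy six where they are and subculture on schedule. Limp, straw-coloured explants won't recover, but move any with firm green bases to fresh medium with the usual antibiotics, on plates separate from the good ones. If you need the original number of lines, sow a replacement half batch now, as it's too early to know what the survivors will yield.

If you have to use that rack again, switch off the lights beneath it, or raise the plates a few centimetres on a wire grid with insulation below. Try a spare plate there first, and check that it stays cool with a mostly clear lid.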